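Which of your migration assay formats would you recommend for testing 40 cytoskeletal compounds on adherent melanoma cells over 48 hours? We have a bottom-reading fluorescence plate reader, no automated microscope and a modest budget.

I'd recommend a 96-well cell exclusion zone assay, such as Oris, with a calcein AM endpoint. Cells grow around a stopper, and a mask under the plate lets your reader see only those that later enter the cleared centre, so you need no imaging.

I would read at about 24 hours if your cells allow it. Many cytoskeletal compounds block division or kill cells by 48 hours, and both look like reduced migration.

1. Run a pilot with vehicle and a positive control, such as 0.5 to 1 µM cytochalasin D, at 16, 24 and 48 hours. Choose the earliest time that separates them clearly.
2. Seed about 30,000 to 50,000 cells per well around the stoppers, aiming for confluence overnight. Collagen I coating helps weakly attached lines.
3. Remove the stoppers, wash gently and add compounds in 1 to 2% serum to limit growth, keeping DMSO constant at around 0.1%. Leave some stoppers in until staining as your zero-migration reference.
4. Screen two concentrations tenfold apart in duplicate, chosen around each compound's known potency. This fits on two plates with controls, or three if you avoid edge wells.
5. Stain with 2 µM calcein AM in HBSS for 30 minutes and read at about 485/525 nm with the mask on. Read again without it to flag cell loss, and check for rounding under a tissue culture microscope.
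6. Retest hits as a dose response alongside cell counts, prioritising those that slow migration without reducing cell number. This matters most if you need the full 48 hours.

Light-blocking FluoroBlok inserts with 8 µm pores also suit your reader and are better if you need chemotaxis, but they cost more, so I'd save them for hits. If you run those for a day or more, count cells in the lower wells too, since cytoskeletal compounds can make cells drop off after crossing, which can look like inhibition. If the stopper kits exceed your budget, scratch assays photographed by hand and measured in Fiji are the cheapest option, though slower and more variable.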